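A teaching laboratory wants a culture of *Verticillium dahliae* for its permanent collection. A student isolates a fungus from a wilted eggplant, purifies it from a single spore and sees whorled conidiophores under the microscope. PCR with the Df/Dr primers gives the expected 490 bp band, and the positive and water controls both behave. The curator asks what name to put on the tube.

**1. Sequence ITS before naming this culture. How?**

Amplify and sequence with ITS1/ITS4, then place the read in a bootstrapped tree with authenticated *Verticillium* and *Gibellulopsis nigrescens* references.

**2. Why are the band, host and appearance insufficient?**

*G. nigrescens* looks similar, has overlapping hosts and can give the same band. *V. isaacii* and *V. longisporum* A1/D1 can also amplify. Neither control tests specificity.

**3. What goes on the tube?**

Write "presumptive *V. dahliae*" until the sequence groups with that species and a negative A1f/A1r PCR, with a working positive control, excludes *V. longisporum*.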